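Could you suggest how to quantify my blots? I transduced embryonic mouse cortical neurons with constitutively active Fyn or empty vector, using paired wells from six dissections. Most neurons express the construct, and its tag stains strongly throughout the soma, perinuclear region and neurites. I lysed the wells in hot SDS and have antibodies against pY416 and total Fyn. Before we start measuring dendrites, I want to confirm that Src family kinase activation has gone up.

Your existing lysates will answer this. Whole-cell pY416 can mislead when activation is confined to a small pool. After Csk knockdown in neurons, for example, kinase near the plasma membrane responds, while unaffected internal kinase probably dilutes the change. That calls for capturing the kinase associated with biotinylated surface proteins.

Your Fyn, however, is constitutively active and present throughout the cell. Surface-associated and total signals should rise together, so their ratio could stay flat despite strong activation. Use the ordinary blot.

1. Run a dilution series to find loads that keep the strongest bands unsaturated.
2. Load equal protein, placing each pair on the same membrane.
3. Normalize pY416 to a total protein stain.
4. Divide each active Fyn value by its paired vector value, and test the six log ratios against zero with a one-sample t test.

Show total Fyn alongside to document expression. A rise in pY416 supports more active Src family kinase in the cultures, although this antibody cannot tell you how much is Fyn and how much is Src.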